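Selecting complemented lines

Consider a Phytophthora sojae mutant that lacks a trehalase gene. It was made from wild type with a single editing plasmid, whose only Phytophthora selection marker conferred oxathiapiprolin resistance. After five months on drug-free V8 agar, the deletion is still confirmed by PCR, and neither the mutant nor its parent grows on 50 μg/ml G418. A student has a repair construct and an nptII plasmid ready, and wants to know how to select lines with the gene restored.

Ordinary G418 selection is appropriate here. Extra care is needed when a recipient already carries nptII from an earlier transformation. That copy often falls silent during drug-free subculture, but if silencing is incomplete, cells that took up no new plasmid can form many colonies. Such a recipient is usable only when both resistance and transcript are undetectable.

This mutant, however, was selected with oxathiapiprolin and never received nptII. It is sensitive to G418 for the same reason as wild type, so further subculture and RT-PCR for the marker would add nothing.

The student should transform protoplasts with the repair construct and the nptII plasmid, select on 50 μg/ml G418, and include the routine no-plasmid control. The construct should carry synonymous changes at the original guide sites, because Cas9 and the guide may persist. Resistant colonies are then purified through single zoospores and genotyped, since only some will have the intended replacement. Before phenotypes are compared, trehalase transcript should be measured against wild type at a stage when the gene is normally expressed.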